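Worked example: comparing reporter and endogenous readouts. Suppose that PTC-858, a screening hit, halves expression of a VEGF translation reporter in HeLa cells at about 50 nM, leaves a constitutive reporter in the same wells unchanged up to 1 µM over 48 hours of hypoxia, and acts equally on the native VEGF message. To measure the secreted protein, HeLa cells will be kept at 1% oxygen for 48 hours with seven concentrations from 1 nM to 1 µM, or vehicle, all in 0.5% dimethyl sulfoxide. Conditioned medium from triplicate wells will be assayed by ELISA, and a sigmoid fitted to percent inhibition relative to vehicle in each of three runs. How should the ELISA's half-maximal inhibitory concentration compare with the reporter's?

The ELISA measures VEGF that accumulates in the medium, which depends on output per cell and the number of producing cells. VEGF is secreted soon after synthesis, so with fresh medium at dosing, most of the protein collected over 48 hours is made in the compound's presence. Halving its translation should roughly halve the amount measured.

Cell death or slower growth could also lower that amount, but either would reduce the constitutive reporter's signal per well. That signal is unchanged in the same cell line, over the same period of hypoxia, at up to 1 µM, which is twenty times the reporter's half-maximal concentration. Cell loss is therefore not a credible explanation for inhibition in this range.

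Since the compound acts equally on the native message, the ELISA should give a half-maximal inhibitory concentration of about 50 nM, matching the reporter. The seven concentrations bracket that value well. Agreement within roughly twofold across the three runs would be ordinary assay variation and would support suppression of endogenous VEGF production at the same potency.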